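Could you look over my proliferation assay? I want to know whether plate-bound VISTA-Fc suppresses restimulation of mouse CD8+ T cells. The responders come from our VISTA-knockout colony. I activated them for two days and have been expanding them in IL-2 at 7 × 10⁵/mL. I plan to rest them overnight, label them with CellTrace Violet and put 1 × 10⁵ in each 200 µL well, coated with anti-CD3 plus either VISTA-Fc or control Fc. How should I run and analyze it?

Your planned culture conditions are suitable. Seeding density becomes a special concern when an experiment relies on VISTA made by the T cells themselves, because activated mouse CD8+ cells can lose it within a day below about 3 × 10⁶/mL. Your responders are knockouts and have none to lose. The VISTA under test is on the plastic, so crowding the cells would only use up medium and restrict their growth. Proceed in the standard way.

1. Continue expanding at your present density. Titrate anti-CD3 on spare cells and pick a dose that gives clear but submaximal division, since strong stimulation can hide inhibition.
2. Coat flat-bottom 96-well plates overnight at 4 °C with that dose and a dilution series of VISTA-Fc. Prepare matching wells with equimolar control Fc, because added protein can compete with anti-CD3 for the surface. Wash before use.
3. Wash the cells and rest them overnight as planned, with just enough IL-2 to keep them healthy.
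4. Label them with CellTrace Violet, quench with complete medium, wash and count the live cells.
5. Seed 1 × 10⁵ per well in triplicate. Include unstimulated wells to mark the undivided peak and wells with anti-CD3 alone to confirm restimulation. Keep any IL-2 low and equal throughout.
6. Harvest after two to three days, stain for CD8 and viability, and record dye dilution in live singlets.
7. Calculate the division index for each well. At each dose, percent inhibition is 100 × (1 − index with VISTA-Fc / index with control Fc).
8. Average the triplicates and repeat with cells from separate mice, treating each mouse as one replicate.

A dose-dependent fall in division relative to control Fc, with comparable viability, would support suppression by the coated protein.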